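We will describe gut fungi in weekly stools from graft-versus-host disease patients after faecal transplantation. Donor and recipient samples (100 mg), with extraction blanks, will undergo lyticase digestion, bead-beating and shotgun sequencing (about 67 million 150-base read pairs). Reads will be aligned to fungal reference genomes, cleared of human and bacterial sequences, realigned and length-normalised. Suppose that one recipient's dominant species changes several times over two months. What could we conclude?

Fungi usually contribute a tiny share of stool DNA, so we should consider whether sequencing and read assignment alone could make the dominant species appear to change. That would require very few fungal reads, or errors large enough to reorder the leading species from week to week.

At 67 million read pairs, a fungal share of 0.01% gives roughly 6,700 pairs, and even 0.001% gives about 670. Sampling error on a major species is then a few percentage points at most, enough to swap two nearly tied species but not to replace a clear leader. Removing human and bacterial sequences and realigning deals with the main source of false matches that varies between stools. Genome length and gaps in the reference set bias every sample in the same way. They might give a fungus the name of a close relative, but would not make it rise and fall repeatedly. The extraction blanks will show any reagent contaminants. Sequencing and assignment are therefore unlikely to produce large, repeated switches.

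We will plot each species as a proportion of fungal reads by week, alongside the read counts and the donor profile, and interpret the changes as relative abundance. We would conclude that the fungal composition of this recipient's stool really did shift, with different species dominating at different times and no single species holding stable dominance during the two months after transplantation.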